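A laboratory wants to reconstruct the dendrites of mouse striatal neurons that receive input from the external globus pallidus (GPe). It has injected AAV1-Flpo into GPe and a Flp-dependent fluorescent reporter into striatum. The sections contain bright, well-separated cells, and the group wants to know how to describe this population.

Compare the cells' distribution with those of GPe boutons and FluoroGold-labeled GPe-projecting neurons. AAV1 travels both ways, so its labeling mixes two patterns. In rats, boutons favor matrix over striosomes, while projecting neurons occupy both equally. Across equal areas, matrix/(matrix + striosome) should therefore approach one half for retrograde labeling and rise with transsynaptic spread. By this test, AAV1-Flpo in rat GPe at 7 × 10^12 vg/mL appears to label mainly recipients, despite the massive reverse projection. Results elsewhere are mixed, so measure all three patterns in your mice.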